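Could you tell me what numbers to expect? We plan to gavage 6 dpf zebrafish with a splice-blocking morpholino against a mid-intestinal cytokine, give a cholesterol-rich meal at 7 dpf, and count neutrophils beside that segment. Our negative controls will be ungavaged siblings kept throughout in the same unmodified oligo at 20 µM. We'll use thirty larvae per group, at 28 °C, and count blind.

Your negative control relies on a reagent staying outside cells, yet it offers that reagent to cells specialised for bulk drinking. Heavy intake can make up for poor escape from endosomes, so being merely nearby may amount to being dosed.

The larvae swallow their bath, and the pinocytic enterocytes of the mid-intestine take in the oligo. Your control group should therefore have some knockdown of its own. If the cytokine from those cells recruits neutrophils, both groups could show low counts, and you might decide that the gene doesn't matter. I can't give you the size of the drop, which has to be measured for each target.

Make the soak your treatment, because 20 µM ordinary morpholino gives partial but useful knockdown in these cells without gavage. Start at 6 dpf, 24 hours before the meal, and leave it in throughout. Compare with siblings soaked in a matched control oligo. To measure the knockdown, use fluorescein-tagged versions of both, pool 50–100 dissected intestines per group, sort the fluorescent cells, and run quantitative RT-PCR on those.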